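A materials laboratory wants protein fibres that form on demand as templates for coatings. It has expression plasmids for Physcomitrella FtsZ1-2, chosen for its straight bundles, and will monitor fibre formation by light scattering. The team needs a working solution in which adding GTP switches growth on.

The customary neutral FtsZ buffer would spoil the switch, because this moss protein aggregates there before GTP arrives. Since total protein = soluble subunits + filaments + aggregates, every clump removes building material while adding scattering. Extra KCl also precipitates it. To make the signal track fibres, minimize the last term: purify at pH 9.5, then use sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Trigger 7.5 µM protein with 5 mM GTP. Solubility evidence is limited, so check microscopically that fibres require GTP.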